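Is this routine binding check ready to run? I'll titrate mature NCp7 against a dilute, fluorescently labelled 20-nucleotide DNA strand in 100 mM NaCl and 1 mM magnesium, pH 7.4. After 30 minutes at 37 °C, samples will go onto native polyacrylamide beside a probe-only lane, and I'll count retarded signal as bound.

You are equating binding with slowing, which holds unless the partner makes its target substantially smaller. NCp7 can do that to dilute single-stranded circles thousands of nucleotides long. In a buffer like yours, it links far-apart regions and packs them so closely that the complex leads the free DNA down an agarose gel.

For that to happen, there must be an expansive coil to collapse, and a 20-mer has none. It accommodates only a few proteins, each of which adds roughly the probe's own mass and offsets a good part of its charge. Both changes slow it down, so your scoring rule suits your probe. Go ahead as written.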